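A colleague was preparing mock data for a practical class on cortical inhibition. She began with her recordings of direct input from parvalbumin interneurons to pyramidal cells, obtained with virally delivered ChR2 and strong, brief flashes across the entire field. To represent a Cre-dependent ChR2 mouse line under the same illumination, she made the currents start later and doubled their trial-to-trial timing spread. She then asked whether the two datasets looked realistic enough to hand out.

The later onset is reasonable, but the doubled spread should go. Weaker expression can postpone firing by nearly the same amount on every strong flash, and a fixed postponement leaves a standard deviation unchanged. She should generate each reporter latency as L + c, where L is drawn from her viral sweeps and c is an offset estimated from pilot reporter recordings. The latency plots will then separate while the jitter plots overlap. Since equal jitter rests on evidence from one other pathway, she should also check the single-sweep standard deviations in those pilots.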